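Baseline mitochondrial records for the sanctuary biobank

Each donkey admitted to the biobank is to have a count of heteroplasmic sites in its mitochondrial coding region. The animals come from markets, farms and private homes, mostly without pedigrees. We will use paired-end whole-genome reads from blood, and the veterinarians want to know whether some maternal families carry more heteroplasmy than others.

Donkeys have two deep mitochondrial clades, and the same reads give far more mixed sites against the other clade's reference than against their own. Using one reference therefore creates a false difference between families from different clades.

1. Map to NC_001788 (Clade B) with BWA-MEM. Remove duplicates and quality-failed reads, and keep properly paired primary alignments with mapping quality above 30, to discard unreliable evidence.
2. Build consensuses in ANGSD at minimum base quality 20 and depth 5. Assign clades from a coding-region tree, because the clade determines the reference.
3. Remap Clade A animals to MK982180 with identical settings. This step matters most. It largely removes the false difference, which survives high depth and strict filters.
4. Count sites with a minor-base frequency of at least 0.15 on each animal's own clade reference, so that families are comparable.
5. Exclude consensuses above the boxplot upper whisker for mixed or missing sites, since individual samples can still score high. Use separate limits if the clades differ.
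6. Enter the matched-reference count in the biobank record, together with the clade and reference accession.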